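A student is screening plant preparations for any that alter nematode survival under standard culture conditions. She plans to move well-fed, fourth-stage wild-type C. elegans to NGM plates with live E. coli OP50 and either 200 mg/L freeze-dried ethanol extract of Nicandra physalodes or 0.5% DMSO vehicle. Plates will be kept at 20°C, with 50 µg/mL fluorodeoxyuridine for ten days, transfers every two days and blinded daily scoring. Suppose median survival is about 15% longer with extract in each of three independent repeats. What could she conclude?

The worms start at the same stage and share the same temperature, fluorodeoxyuridine exposure and transfer schedule, with a vehicle control for comparison. Blinded scoring guards against biased calls of death, and a similar gain in three independent repeats makes chance or one unusual batch an unlikely explanation. For a control median of roughly 20 days, 15% is about three days, which daily scoring can resolve.

Because the food is alive, the extract might slow OP50 growth and lengthen life by reducing food intake or bacterial colonisation. That would matter if she were claiming a direct action on the worm's ageing pathways. Her screen, however, asks whether a preparation alters survival under standard culture conditions, and those include live bacteria. An effect that works through the food would still be a true hit, so this possibility concerns the mechanism and leaves the finding intact.

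She can conclude that Nicandra physalodes extract at 200 mg/L reproducibly extends median survival of wild-type C. elegans by about 15% under these conditions, and count it as a positive in her screen.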